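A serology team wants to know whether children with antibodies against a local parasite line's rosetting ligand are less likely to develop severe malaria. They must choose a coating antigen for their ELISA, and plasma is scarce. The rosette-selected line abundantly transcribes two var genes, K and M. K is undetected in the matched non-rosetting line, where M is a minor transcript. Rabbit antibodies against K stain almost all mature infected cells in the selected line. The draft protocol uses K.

1. Do these data justify coating with K?

No. K could be a passenger displayed beside M, so the ELISA might measure antibodies against the wrong protein. M's presence in non-rosetting parasites does not exclude it.

2. What should happen before any plasma is thawed?

Make both NTS-DBLα domains, and test erythrocyte binding and rosette disruption by their antibodies in parallel. Coat with the variant supported by staining and both assays.

3. Is co-display common?

It appears rare, and the evidence is limited. Two-color staining with variant-specific antibodies can check this line.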